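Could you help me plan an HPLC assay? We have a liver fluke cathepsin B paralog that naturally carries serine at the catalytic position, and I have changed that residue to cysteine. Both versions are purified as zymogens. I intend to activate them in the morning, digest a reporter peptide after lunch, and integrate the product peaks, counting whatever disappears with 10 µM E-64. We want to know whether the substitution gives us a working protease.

Make the serine parent your deciding control, and start digests immediately after activation. A repaired paralog can digest itself before the afternoon. It also keeps its other substitutions, so real product peaks may persist in E-64.

Treat both zymogens identically with immobilized pepsin at pH 4 and room temperature, sampling at about 1, 2, 5, 10 and 30 minutes. Add 10 µM pepstatin A, spin out the beads, and mix each sample straight into peptide with 2 mM DTT, trying several pH values around 6. Quench timed aliquots so that the autosampler queue adds no reaction time. Include peptide alone, unprocessed zymogen and a pepsin-only mock.

Take the rate as the initial slope of blank-corrected product area against time. Call rescue if the mutant's rate is reproducible and rises with processing and enzyme concentration while parent and mock stay at background. Verify on a gel that processed parent survived, and confirm with a protein digest containing pepstatin.

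Report E-64 sensitivity separately. Evidence for resistance is thin, so titrate yours against an equally aged vehicle control.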